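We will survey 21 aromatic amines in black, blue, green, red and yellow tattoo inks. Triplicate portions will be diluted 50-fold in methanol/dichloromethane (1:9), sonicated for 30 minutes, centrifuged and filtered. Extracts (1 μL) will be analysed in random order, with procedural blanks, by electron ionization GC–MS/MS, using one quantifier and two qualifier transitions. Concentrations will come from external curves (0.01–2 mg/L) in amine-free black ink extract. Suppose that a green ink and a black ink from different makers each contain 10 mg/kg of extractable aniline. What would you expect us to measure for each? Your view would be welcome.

A 50-fold dilution puts both extracts at roughly 0.2 mg/L aniline, well within the calibration range. The one question is whether standards in black ink extract suit a green ink. A large bias would require the two matrices to alter the response very differently. Here most pigment is removed, the soluble ingredients are diluted, and electron ionization after GC separation is little prone to suppression. Standards and samples also both contain matrix that masks active sites in the inlet, so any remaining difference should be modest.

I would expect about 10 mg/kg for each ink, agreeing within ordinary analytical error of roughly 10–20%.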